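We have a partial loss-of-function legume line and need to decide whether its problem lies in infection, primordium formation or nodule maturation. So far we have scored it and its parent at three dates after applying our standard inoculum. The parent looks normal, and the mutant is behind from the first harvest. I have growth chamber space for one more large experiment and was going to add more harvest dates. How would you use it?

Split the space between your standard inoculum and a highly compatible rhizobial strain, applying each to both genotypes on the same day at matched density. If you do not know a good partner, first find which strain gives the parent the heaviest dry shoots on low nitrogen.

Extra harvests would only describe your present pairing more precisely. With a mediocre partner, a partly functional allele can seem to fail early and never display its later defects, even though the parent nodulates punctually.

Examine curls and threads with marked bacteria at about day 3. Keep separate totals for primordia, white nodules and pink nodules at roughly days 4, 10 and 18. For each measure, fit genotype, strain and their interaction, which tests whether the mutant's deficit changes with the partner. Follow with acetylene reduction in week three, histology of pink nodules from the better strain in week four, and shoot weights in week eight.

Assign shared defects to the allele and label the rest strain-dependent. Little is known about how widely this effect occurs, but this design checks it in your line.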